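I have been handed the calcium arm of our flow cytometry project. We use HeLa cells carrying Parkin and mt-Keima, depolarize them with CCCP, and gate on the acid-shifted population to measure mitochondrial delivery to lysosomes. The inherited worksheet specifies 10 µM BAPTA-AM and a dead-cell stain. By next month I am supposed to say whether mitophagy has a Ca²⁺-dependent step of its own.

What else would empty my acidic gate? Keima reaches lysosomes through the ordinary autophagy machinery, and 10 µM BAPTA-AM can inhibit that machinery. The cytometer would show the same loss either way, and excluding dead cells would not help. I therefore need a dose that leaves general turnover running.

Before booking the instrument, I will load sister wells with 0, 2.5, 5 or 10 µM, with and without CCCP, matching the cytometry conditions. Each condition gets a pair of wells, one receiving 200 nM bafilomycin A1 for the last 2 h. I will blot LC3-II, correct for loading, and subtract the untreated partner from the bafilomycin well. That increment is flux. A strong band alone could mean either induction or a backlog.

Only doses with an increment resembling vehicle go to the cytometer. My candidate is 5 µM, though that figure comes from RPE1 cells and may not suit HeLa. If the Keima shift shrinks only when the increment does, I will report that the chelator cannot answer our question.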